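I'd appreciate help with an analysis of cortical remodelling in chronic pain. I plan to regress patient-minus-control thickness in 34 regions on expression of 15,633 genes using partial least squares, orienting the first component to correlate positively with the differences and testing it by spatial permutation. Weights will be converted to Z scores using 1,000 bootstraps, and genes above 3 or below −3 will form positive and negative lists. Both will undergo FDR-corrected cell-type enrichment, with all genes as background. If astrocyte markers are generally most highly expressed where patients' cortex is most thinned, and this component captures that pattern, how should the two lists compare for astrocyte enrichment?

The direction follows from tracing one astrocyte marker through the analysis. Its expression is highest where patients' cortex is most thinned, and those regions have the most negative patient-minus-control values. Because the component is oriented to correlate positively with those values, its scores are lowest there. The marker is therefore high where the component is low and receives a negative weight. Dividing by a bootstrap standard error preserves that sign, provided the bootstrap components are aligned to the original in the usual way.

The astrocytes supplying the expression data presumably came from post-mortem atlas donors. They experienced the terminal period and a delay before preservation, which can alter stress-responsive transcripts, and they were not sampled from these patients. However, broad cell-identity patterns are comparatively stable, and the relevant spatial pattern is already given. Their history cannot reverse the predicted sign. It only limits the interpretation to where thinning occurs relative to reference expression, without demonstrating astrocyte activation or loss in chronic pain.

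The cutoff of 3 is somewhat arbitrary, and using about 1.96 would lengthen both lists and change the enrichment ratios and P values. However, changing a symmetric cutoff cannot move a gene from the negative list to the positive one. To erase the enrichment, nearly all astrocyte markers would have to fall short of −3, or pass it no more often than other genes. That is unlikely when they generally follow the pattern that the component captures, so the threshold should affect the strength of the result rather than its direction.

Astrocyte markers should be enriched in the negative list, with Z below −3, and unenriched or depleted in the positive list. The planned analysis supports reading this as greater thinning in regions with higher reference expression of astrocyte genes.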